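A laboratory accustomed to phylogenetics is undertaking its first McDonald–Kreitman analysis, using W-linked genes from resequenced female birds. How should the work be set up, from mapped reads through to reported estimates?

First confirm W linkage by requiring roughly half autosomal depth in females and essentially none in males, mapping to a reference containing both Z and W. Call haploid genotypes, retaining invariant sites, and mask positions that look heterozygous in a diploid trial call, since these suggest Z reads or collapsed copies.

Codon-align with W orthologues from a close outgroup, ideally two, to infer ancestral states. Count synonymous and nonsynonymous polymorphisms and fixed differences over identical callable sites, with and without derived variants below about 15% frequency. Keep those above 75%, since sweeps without recombination can fix weakly deleterious mutations and dropping this class can inflate alpha. Counts permitting, report the 15 to 75% estimate too, as competing beneficial variants bias the wider window downwards.

Sum across genes, because the nonrecombining W shares one genealogy. Report the four counts, Fisher's exact test and alpha, which is 1 minus (Ds × Pn)/(Dn × Ps), with an interval. Check polymorphism totals early, as W diversity is often so low that branch dN/dS against Z gametologues is more informative.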